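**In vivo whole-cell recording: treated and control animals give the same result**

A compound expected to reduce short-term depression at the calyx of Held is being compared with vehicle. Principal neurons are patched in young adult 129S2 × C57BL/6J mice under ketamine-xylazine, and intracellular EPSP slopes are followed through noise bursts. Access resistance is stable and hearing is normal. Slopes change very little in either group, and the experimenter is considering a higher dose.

**Likely cause:** The controls have almost no sound-evoked depression for a drug to reduce. Spontaneous firing in this hybrid is about twice that in C57BL/6J and probably holds the terminal in a depressed state. Because this happens presynaptically, a patch electrode faces the same problem as an extracellular one.

**Remedy:**

1. Before altering the dose, switch to C57BL/6J mice 30–60 days old with normal auditory brainstem responses.
2. Count calyceal inputs during silence in every cell. Allow for half or more of the cells exceeding 20 Hz.
3. Deliver 400 ms of broadband noise at 80 dB SPL, and express the mean maximal EPSP slope in the closing 50 ms relative to its pre-sound value.
4. Assess treatment separately below and above 20 Hz, giving most weight to the slower cells.
5. Check whether the compound changes spontaneous or driven rates. Raising spontaneous activity alone could imitate the expected benefit.

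**Verification:** Slow cells given vehicle should weaken by roughly 40%. The strain recommendation has only modest support, so establish this on your rig before treating a full cohort.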